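Dear student,

Whatever we fasten to a protein can change the contacts it makes, and near-identical proteins may respond differently. A normal kinase can be active with either purification partner, MBP or GST, while a point mutant works only with MBP. Perhaps MBP steadies it, or GST aggravates its defect. Either way, the normal enzyme cannot speak for its variant.

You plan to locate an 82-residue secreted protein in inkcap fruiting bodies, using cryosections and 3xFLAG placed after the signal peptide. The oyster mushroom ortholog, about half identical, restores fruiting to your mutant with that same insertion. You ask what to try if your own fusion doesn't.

Your oyster protein corresponds to the accommodating kinase, and the inkcap protein differs from it at some forty positions. Should yours be the sensitive one, you could lose months blaming poor transformants.

Shared function doesn't guarantee shared tag tolerance. A fusion may be secreted to the right place and do nothing, though we don't know why orthologs differ so. Once several lines secrete intact protein without fruiting, and the untagged gene rescues, stop screening. Have a single Strep version and a C-terminal version ready, and be prepared to lose both. Above all, keep the tagged oyster line alive. Section it as an acknowledged surrogate, and compare its location with that of untagged inkcap protein on blots of fractionated tissue.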